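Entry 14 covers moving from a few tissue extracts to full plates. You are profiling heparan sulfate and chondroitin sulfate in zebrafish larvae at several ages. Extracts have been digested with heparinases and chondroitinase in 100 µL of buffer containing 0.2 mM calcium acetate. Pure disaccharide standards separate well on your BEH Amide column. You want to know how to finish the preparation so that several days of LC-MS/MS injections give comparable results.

These profiles arise when enzymes cut sugar chains into disaccharides, which the column separates before detection. Some are isomers, so lost resolution lets one inflate another's result. Simply heating and filtering stops the enzymes but leaves free calcium, and BEH Amide separation reportedly deteriorates quickly with such digests. The key step is adding EDTA to protect the column.

Treat samples, blanks and calibrators alike, with internal standard already present.

1. Choose a 30 kDa regenerated cellulose plate, since polyethersulfone and polypropylene plates can leach PEG-like polymers. Scan water and acetonitrile washes for peaks 44 Da apart at m/z 400–1,800.
2. Calculate total calcium as buffer calcium + extract calcium × extract volume / digest volume. EDTA must exceed this, with room for magnesium.
3. Add EDTA to 2.5 mM only after digestion, because the enzymes use calcium. The required volume is digest volume × 2.5 / (stock concentration in mM − 2.5), or 5.3 µL of 50 mM stock here.
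4. Seal, heat at 95 °C for 10 minutes, and centrifuge at about 3,400 × g for 5 minutes.
5. Filter the supernatant using the same spin settings, then mix with an equal volume of acetonitrile in glass inserts.
6. Condition a new column with processed, pooled extract until separation settles. Fast gradients may need dozens of injections, while isocratic methods may need few.
7. Follow retention, peak width and isomer resolution in a pooled control throughout.

Do not drop EDTA for fear of ion suppression. Compare signals with and without it, preferably on a spare column. If the loss is substantial, lower the dose while keeping an excess, or divert its elution window to waste.

The evidence for protection is limited, calcium's role is presumed, and the dose is not optimized. Validate larval extracts separately, and do not assume a benefit on other column chemistries.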